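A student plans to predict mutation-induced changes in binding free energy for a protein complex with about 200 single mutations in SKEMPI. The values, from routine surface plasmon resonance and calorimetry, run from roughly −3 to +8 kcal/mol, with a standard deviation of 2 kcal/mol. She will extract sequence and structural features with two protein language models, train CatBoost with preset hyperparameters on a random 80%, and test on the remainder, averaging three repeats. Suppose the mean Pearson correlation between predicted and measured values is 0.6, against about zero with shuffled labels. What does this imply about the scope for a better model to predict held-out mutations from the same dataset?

A Pearson correlation compares predictions with measurements that contain both real mutation effects and experimental error. Because no model can predict random error, even a perfect one will score below 1. Its expected ceiling is the square root of the fraction of measured variance that is real, so what matters is the size of the error relative to the spread of the data.

Could that ceiling be near 0.6 here? Routine surface plasmon resonance and calorimetry give changes in binding free energy with errors of roughly 0.3 to 0.5 kcal/mol, allowing for differences between laboratories. The dataset's standard deviation is 2 kcal/mol, giving a variance of 4. An error of 0.5 contributes a variance of 0.25, about 6% of the total, and puts the ceiling at √(1 − 0.25/4), or about 0.97. Even a pessimistic error of 1 kcal/mol leaves it near 0.87. To bring it down to 0.6, the error would have to be 1.6 kcal/mol, equivalent to affinity ratios typically being wrong by about fifteenfold. That is far beyond the usual error of these methods.

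The result therefore leaves substantial room for better prediction. The near-zero score with shuffled labels indicates that the model has learned a real relationship, but a correlation of 0.6 accounts for only about 36% of the measured variance, when roughly 90% or more reflects real differences between mutations. With about 40 mutations per test set, a single score is uncertain by roughly 0.1, which is much smaller than the gap to the ceiling.

Most of the shortfall lies in the features, the model and what it can learn from 160 training examples. A better model need not reach the ceiling, but these measurements are precise enough to register an improvement to 0.8 or beyond.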